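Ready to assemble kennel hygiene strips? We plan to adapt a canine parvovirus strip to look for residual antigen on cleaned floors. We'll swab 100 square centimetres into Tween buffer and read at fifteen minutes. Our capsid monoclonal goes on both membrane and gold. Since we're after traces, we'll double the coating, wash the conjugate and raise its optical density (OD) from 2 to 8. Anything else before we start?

Best answer: You're boosting one of two binders that share a target, while the target gets scarcer. Components that work separately can do badly together if one takes most of the available places. Electrophysiologists see a similar pattern in frog eggs, where a channel subunit that works well alone barely shows when a rival is supplied equally, though nobody knows why.

Your favoured rival is the gold, which meets the virus first. If it covers the epitopes, the line catches little and a dirty floor passes.

Either of your increases can weaken a same-antibody line, and washing or a many-sited capsid won't necessarily save you. Masking is the probable explanation, but experience varies: some strips do best around OD 0.5, and others gain until background stops them at 4–6. So check yours first. Make conjugates at 0.5, 1, 1.5 and 2 times the lowest salt-stable loading, and try each from OD 0.5 to 8 without changing the volume. Run negative and weakly spiked floor extracts in duplicate, and build with whichever stable combination gives the best line and clean negatives.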